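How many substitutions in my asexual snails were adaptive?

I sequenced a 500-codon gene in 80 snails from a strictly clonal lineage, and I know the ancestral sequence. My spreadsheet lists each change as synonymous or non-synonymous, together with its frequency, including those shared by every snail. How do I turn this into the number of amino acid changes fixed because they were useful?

Use a = kA − kS × PA/(PS + 1), where k counts fixed changes and P polymorphisms, either non-synonymous (A) or synonymous (S).

Choose P's frequency window carefully. Clonal sweeps also fix mildly deleterious hitchhikers, whose trace lies above 75%, so the familiar 15–75% range often overestimates adaptation.

If variants below 15% are clearly richer in amino acid changes than intermediate ones, and the 15–75% estimate is positive, include everything unfixed from 15% onward. Prefer 15–75% when competition among beneficial mutations prevails. When background selection prevails, either range can come out far too low.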